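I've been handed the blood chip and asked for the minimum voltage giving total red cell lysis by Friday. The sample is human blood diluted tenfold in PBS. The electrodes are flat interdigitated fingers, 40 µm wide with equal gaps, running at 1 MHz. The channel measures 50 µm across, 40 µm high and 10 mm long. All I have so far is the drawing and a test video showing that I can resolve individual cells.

Following a few motionless cells would be easiest, but negative dielectrophoresis would herd them onto the finger centres, away from the strong edge fields. They could survive there at a voltage that clears a flowing sample. That's only a qualitative finding, and a brief look will show whether it happens here. My real measurement needs flow carrying them over the edges.

Using u = Q/(width × height), 9 µL/hr gives me 1.25 mm/s and an eight-second passage. I'll pump for at least ten seconds, verify that cells exit steadily, then apply full voltage and film both ends. After several passages, I need a busy inlet, an empty outlet and no growing pile on the fingers. Cells must reappear when I switch off.

I'll work downward a volt at a time, cooling between runs, until some get through, then check the last good setting with an effluent count. I also need an outlet thermocouple, since anything nearing 50 °C could be heat damage and must be discarded.

Higher speeds will take more voltage, so Friday's answer should be a table of thresholds by speed, with the geometry attached.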